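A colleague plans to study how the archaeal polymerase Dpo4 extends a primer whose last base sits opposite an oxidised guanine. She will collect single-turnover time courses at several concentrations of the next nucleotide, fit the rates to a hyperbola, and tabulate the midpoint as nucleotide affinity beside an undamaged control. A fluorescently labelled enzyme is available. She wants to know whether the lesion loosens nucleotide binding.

The rate measurements are sound, but the column should be headed Km. Even a clean fit with fast release cannot guarantee an affinity. Labelled, proofreading-deficient T7 polymerase has both when extending T:T with dTTP, yet its midpoint is over tenfold above the net Kd on dideoxy DNA. The altered primer probably explains just part of that. This makes Dpo4 worth checking, without showing that it behaves alike.

If her label reports binding, she should titrate a dideoxy version of each substrate at equilibrium, keeping label, buffer, free Mg2+ and temperature the same as in the kinetics. She should start fiftyfold or more below Km and reach a plateau after correcting for inner filtering.

Midpoints agreeing within roughly twofold let her treat Km as an approximate net Kd. Disagreement leaves normal-primer affinity open. She could then use normal-primer stopped-flow, check whether release outruns extension, and fit fluorescence with product formation for a model-dependent value.

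I recommend proceeding with the kinetics and withholding any claim of looser binding until the two measurements are reconciled.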